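A bacterial geneticist would naturally assume that mutating one patch of a small RNA breaks one contact with its messenger, so that a matching change there should restore control. But the patch may pair at two sites. With only one mended, a real interaction can be dismissed.

My other reading was on ATG2A, which bridges membranes and carries lipids across. Mutants labelled as defective in carrying may bridge badly too, though the evidence is slight. Normal abundance and location won't reveal this. In both cases, I see an experimenter counting one breakage where there are two.

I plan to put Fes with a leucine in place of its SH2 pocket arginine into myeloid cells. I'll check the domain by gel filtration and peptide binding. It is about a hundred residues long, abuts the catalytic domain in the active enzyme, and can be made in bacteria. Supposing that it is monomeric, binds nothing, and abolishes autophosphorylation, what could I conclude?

I too am changing something with two partners, so I could lose both at once. The phosphopeptide corresponds to the known RNA site, and the catalytic domain to the overlooked one. Only the logic carries over, and my error would run the ATG2A way: I'd declare binding essential when a damaged contact might be responsible. Nor can I find my second breakage by scanning for complementary bases.

Gel filtration would miss it as well. With methionine at this position, the Fes domain folds, yet its activating surface is perturbed in the absence of ligand. Leucine needs its own test. I'll record ¹H-¹⁵N HSQC spectra of both unliganded domains, matching buffer, temperature and concentration, and plot the differences on the active-state interface. Changes limited to the pocket would support a need for binding. Interface shifts wouldn't prove a weaker contact, but I could then write only that an intact pocket is needed and appears coupled to the interface.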